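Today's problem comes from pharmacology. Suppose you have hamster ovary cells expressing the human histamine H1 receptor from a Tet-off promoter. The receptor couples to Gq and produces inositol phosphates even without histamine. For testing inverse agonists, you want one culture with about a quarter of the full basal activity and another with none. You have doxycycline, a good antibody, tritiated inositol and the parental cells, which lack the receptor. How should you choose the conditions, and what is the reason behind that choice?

Most people would pick one dose that leaves a quarter of the band and another that erases it. That assumes activity follows protein, and it need not. Take US28, a constitutively active Gq-coupled receptor from cytomegalovirus. In inducible HEK cells, expect about half its raw inositol phosphate signal to survive the loss of over 90% of the protein. That rough figure rests on one clone, but it means a blot can underestimate activity about fivefold or more.

You asked for the reason. Why so little US28 gives so much signal is unknown. Nor has the mismatch been established for H1. The advice rests on the fact that a blot can mislead this badly, so you need to check your own receptor.

First, grow fully expressing cells, a doxycycline series and the parental cells side by side under matched treatment. In a Tet-off line, 1–1000 pg/ml is a workable range.

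Second, label with tritiated myo-inositol, and let inositol phosphates accumulate for three hours in 20 mM lithium chloride. Divide their counts by total incorporated label.

Third, subtract the parental value. This matters because raw readings include background, and your most repressed culture cannot be assumed silent. Confirm that full expression gives a signal above the parental cells before going further.

Fourth, blot parallel cultures at several exposures, so that you can see both strong and faint bands.

Fifth, calculate remaining activity as (reduced − parental) / (full − parental), and plot it against protein.

Now choose. Your quarter-activity culture is the one that reads 0.25 on that plot, whatever its band looks like. If a repressed culture matches the parental cells, it is off for this readout. If it signals well above them, treat it as active, however blank its lane. For the condition that must have no activity, use the cells with no receptor gene.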